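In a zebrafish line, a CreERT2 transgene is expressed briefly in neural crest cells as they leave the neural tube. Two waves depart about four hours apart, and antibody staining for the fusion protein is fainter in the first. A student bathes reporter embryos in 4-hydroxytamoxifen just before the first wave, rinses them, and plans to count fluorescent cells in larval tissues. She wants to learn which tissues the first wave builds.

**Will the most completely labelled tissue identify the first wave?**

It may identify the second. Recombination can continue after rinsing, and the second wave has more Cre with which to respond to whatever drug remains. Treating still earlier would combine fading drug with weak expression, probably reducing label without ensuring selectivity.

**How should she assign tissues to waves?**

She should start treatment progressively later in stage-matched batches, for example at two-hour intervals spanning both departures. After the tissues have formed, she divides labelled cells by total cells of each crest-derived type and compares types within each larva. Those that lose their label earliest in the series descend from the first wave. To mark that wave directly, she needs a driver that is silent in the second.

**What must she check in her own fish?**

The day-long activity seen after mouse gavage cannot be assumed for a bath. She can treat and rinse at several times before the transgene turns on, since any labelling above untreated controls sets a minimum for persistence. She should also quantify nuclear staining under identical imaging conditions, remembering that brighter staining suggests better recombination without proving it.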